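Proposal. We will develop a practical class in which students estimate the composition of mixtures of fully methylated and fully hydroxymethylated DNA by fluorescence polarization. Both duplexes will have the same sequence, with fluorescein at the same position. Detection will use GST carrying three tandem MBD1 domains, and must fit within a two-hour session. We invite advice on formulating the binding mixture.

Review. Differences in dye behaviour would be the obvious objection, but matching the sequence and label position answers it.

What needs attention is the use of a repeated binder to detect a slight difference between two highly charged molecules. Repetition can make attraction to their shared charge strong enough to swamp recognition. In an everyday saline buffer, this reader may therefore bind the hydroxymethylated duplex too. Students would see similar values for every mixture, and might decide that MBD1 treats the two marks alike.

Tandem MBD1 can indeed lose essentially all methylation preference at 150 mM NaCl, probably through backbone binding. The working conditions are empirical, and depend on the pair. Fully methylated versus hemimethylated DNA calls for 400 mM NaCl and 1.5 µM reader, while your pair should start at 300 mM and 0.5 µM, with 10–20 nM probe in 20 mM HEPES, pH 7.4.

As findings elsewhere are inconsistent, please budget for a validation. Titrate both duplexes to several micromolar reader at salt concentrations from 150 to at least 400 mM. Before writing the handout, confirm that your chosen conditions give a linear mixture series after 10–15 minutes.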